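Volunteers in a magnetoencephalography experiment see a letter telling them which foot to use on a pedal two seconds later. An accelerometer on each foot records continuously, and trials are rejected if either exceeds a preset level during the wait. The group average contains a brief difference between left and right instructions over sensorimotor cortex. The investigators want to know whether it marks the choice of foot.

**Why does trial rejection leave the interpretation open?**

It removes only movements above the preset level. A volunteer may still flex the instructed foot very slightly after each letter. Because that movement follows the instruction consistently, its command and sensory feedback survive averaging and can imitate a choice signal.

**What should the investigators do first?**

They should test whether the accelerometers reveal the instruction in retained trials. For each volunteer, they reference both feet's traces to the period before the letter, run cross-validated linear discriminant analysis over the letter and waiting periods, and compare accuracy with that from permuted labels. They then compare the timing of each foot's motion with the brain signal.

**Which outcome would support a choice signal?**

The brief difference should also appear in volunteers whose foot motion is uninformative. If it appears only in those whose motion predicts the instruction, it may be movement-related, although this is a correlation. Accelerometers can miss isometric tensing, so excluding that requires electromyography of the leg muscles.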